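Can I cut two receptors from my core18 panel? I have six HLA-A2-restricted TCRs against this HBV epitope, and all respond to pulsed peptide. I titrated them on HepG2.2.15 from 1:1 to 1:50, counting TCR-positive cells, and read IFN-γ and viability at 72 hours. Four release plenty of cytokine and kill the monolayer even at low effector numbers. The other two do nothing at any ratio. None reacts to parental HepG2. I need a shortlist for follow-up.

Most people would simply drop the two nonresponders, and with your data that is the right call.

The time to hesitate is when a line has never activated any TCR against the epitope in question. That can happen with envelope S172 on these very cells, possibly because antigen is low and avidity modest, with cell background perhaps contributing. You would then need a higher-expressing target and an unrelated background before rejecting anything.

However, four of your receptors recognize the same epitope on the same line and ignore the parental cells. HepG2.2.15 is therefore displaying core18 in your assay, at a level that good candidates can detect. Your other two respond to peptide and were compared at matched numbers of TCR-positive cells, so their failure is informative. You do not need more cell lines to justify cutting them.

Take the four forward. If their CD8 peptide curves overlap, test function in purified, transduced CD4 cells to see which work without the coreceptor. Then confirm your favorites on infected, HLA-A2-positive liver cells.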